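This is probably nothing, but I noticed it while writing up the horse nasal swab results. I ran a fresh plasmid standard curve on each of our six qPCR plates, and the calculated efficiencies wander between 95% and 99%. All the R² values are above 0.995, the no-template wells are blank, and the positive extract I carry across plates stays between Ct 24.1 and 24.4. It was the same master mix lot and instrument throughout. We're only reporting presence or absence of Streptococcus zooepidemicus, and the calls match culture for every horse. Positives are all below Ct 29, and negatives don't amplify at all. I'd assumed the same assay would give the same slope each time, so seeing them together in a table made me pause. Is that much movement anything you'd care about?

No, that's normal variation, and your assay is behaving well. Efficiencies of 95% to 99% correspond to slopes of about -3.45 to -3.35, and tiny pipetting differences between fresh dilution series easily move a slope that much. All six are comfortably within the usual 90% to 110% range.

Your carried-over positive is the best evidence of consistency, with only 0.3 cycles of spread across plates. With positives below Ct 29, no amplification in the negatives and full agreement with culture, none of your calls depends on the slope, so there's nothing to rerun.

For the write-up, you could say: "Across six plates, amplification efficiency was 95% to 99% (R² > 0.995), the positive control Ct ranged from 24.1 to 24.4, and no-template controls showed no amplification."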